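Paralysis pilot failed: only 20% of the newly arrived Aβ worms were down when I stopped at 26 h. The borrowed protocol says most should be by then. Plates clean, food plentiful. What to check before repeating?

My best bet is that the worms were too cool or too old at upshift. Assuming this is an inducible strain such as CL4176, check these in order:

- Measure the temperature beside the plates, since even a degree below 25°C can delay paralysis. Shift plates unstacked and unboxed so they warm quickly.
- Check that the worms are L3 at upshift, because induction works poorly by L4. A two-hour egg lay followed by 36 to 48 hours at 16°C is usual, but go by their appearance.
- Give the stock two or three well-fed generations at 16°C, as starvation during shipping can affect later generations.
- Confirm the strain and marker match the protocol. Rollers (rol-6) such as CL4176 tend to paralyze later than lines marked with intestinal GFP, so a schedule written for a GFP line may end too soon. Constitutive lines such as CL2006 paralyze over days of adulthood.
- Count worms as paralyzed if they move only their heads when prodded. A cleared halo of bacteria around the head is a useful clue.

If you still have the plates and they have stayed at 25°C, look again. If most worms are now down, induction works and you stopped too early for your strain or conditions.

For the repeat, use three plates of about 50 worms, scoring every two hours from 20 to 36 hours, with a final check at 48. If many still move then, thaw or request fresh stock, since warm maintenance selects for worms that resist paralysis.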